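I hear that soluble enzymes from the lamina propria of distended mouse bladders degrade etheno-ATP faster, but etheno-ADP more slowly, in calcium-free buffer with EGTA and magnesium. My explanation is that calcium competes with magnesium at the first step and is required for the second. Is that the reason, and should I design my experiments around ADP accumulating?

The effect occurs, and a preference for calcium probably explains the ADP half. Competition at the ATP step remains conjecture. EGTA could itself produce either change, for instance by capturing trace metals.

Experience varies between labs, so test your enzymes first. Collect three batches in normal buffer, wash portions identically into both buffers, and follow each substrate separately for an hour, making sure controls clearly consume ADP. If ATP falls faster and ADP more slowly, design for ADP accumulation. Otherwise, work from the rates you obtain.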